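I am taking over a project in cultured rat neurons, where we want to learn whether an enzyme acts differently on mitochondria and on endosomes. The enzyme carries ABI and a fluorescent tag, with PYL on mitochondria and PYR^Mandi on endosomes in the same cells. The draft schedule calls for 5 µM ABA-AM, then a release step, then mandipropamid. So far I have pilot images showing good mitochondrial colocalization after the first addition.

The comparison only works if the first phase keeps the enzyme off endosomes, and nobody has measured that. PYR^Mandi retains some response to abscisic acid, probably through its mutated pocket. At 5 µM ABA-AM, I should expect weak endosomal recruitment even while PYL competes for the enzyme. An endosomal effect could then pass for a mitochondrial one. I do not expect the converse, because mandipropamid does not detectably engage PYL.

So I will first give each compound alone at 5 µM and measure colocalization with both anchors before and after. Then I will step ABA-AM down, looking for a dose that leaves endosomes near baseline while still loading mitochondria. My first candidate is 200 nM, which should hold off-target binding under about a tenth and recruit within ten minutes. The evidence for that is modest and comes from COS-7 cells, so the neurons need their own check.

If it holds, I will use 200 nM ABA-AM, release with 20 µM of the antagonist PANMe, and add 200 nM mandipropamid. I will quantify both phases, since equal doses need not recruit equally.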